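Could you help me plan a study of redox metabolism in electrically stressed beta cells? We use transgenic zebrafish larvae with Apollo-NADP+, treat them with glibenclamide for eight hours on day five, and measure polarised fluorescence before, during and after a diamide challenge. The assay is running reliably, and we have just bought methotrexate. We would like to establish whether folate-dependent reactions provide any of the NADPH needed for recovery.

The sensor's anisotropy falls as free NADP+ rises, so it responds to how much NADP+ is made as well as how much is reduced. Methotrexate can affect both. A short exposure inhibits folate cycling, while a long one may also curb NADP+ synthesis by NAD kinase. Including it from the outset can therefore cancel the signal you want.

Maintain 20 µM glibenclamide for the entire eight hours to allow adaptation, and introduce 50 µM methotrexate with one hour remaining. Compare this with vehicle, continuous methotrexate and unstressed larvae. Use 200 µM UK5099 in the closing hour as your reference for slowed recovery.

Acquire five minutes of baseline, five with 10 mM diamide and ten of washout. Make the plateau shift, anisotropy at twenty minutes minus anisotropy at five, your primary outcome. Calculate half-time separately against each larva's own endpoint. You should see less complete recovery after late methotrexate, with no detectable slowing.

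Since this rests on drugs and sensor responses, seek agreement with LY345899, another folate-pathway inhibitor, and measure NADP pools before claiming a mechanism.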